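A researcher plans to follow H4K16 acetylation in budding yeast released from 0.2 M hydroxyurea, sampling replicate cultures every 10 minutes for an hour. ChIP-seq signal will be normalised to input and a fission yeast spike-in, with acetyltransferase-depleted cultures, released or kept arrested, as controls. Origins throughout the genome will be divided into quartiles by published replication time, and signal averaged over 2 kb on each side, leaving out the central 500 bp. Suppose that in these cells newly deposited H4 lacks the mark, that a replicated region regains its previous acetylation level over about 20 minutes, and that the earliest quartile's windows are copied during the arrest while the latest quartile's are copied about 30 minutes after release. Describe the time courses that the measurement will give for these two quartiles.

Dividing ChIP signal by input gives acetylation per copy of DNA, while the spike-in preserves the scale between samples. When a window is copied, its marked parental H4 is shared between two daughter duplexes and supplemented with unmarked H4. The signal therefore falls towards half, then recovers over about 20 minutes. What each quartile shows depends on when that happens relative to sampling.

One concern is that the earliest windows might still be recovering at release. However, a usual hydroxyurea arrest lasts an hour or more, and the recovery clock starts when the DNA is copied. Only stretches copied in the last 20 minutes would remain depleted, so any residual rise should be small.

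The latest quartile may also be enriched for subtelomeric origins, where Sir2 keeps H4K16 acetylation low. This could lower its baseline, but stable silencing cannot create a dip and recovery timed to replication. Silenced windows would have to dominate the signal to conceal that pattern, whereas most late origins lie outside strongly silenced chromatin and the silenced ones contribute little signal.

Finally, cells and origins will not replicate in perfect synchrony. A spread comparable to the 20-minute recovery is plausible and would make the trough broader and shallower, but erasing it would require replication to be spread over much of the hour.

The earliest quartile should therefore stay approximately flat at its recovered level, because its dip occurred before sampling began. The latest quartile should hold its own baseline for about 20 minutes, dip at around 30 to 40 minutes, and recover by about 50 to 60 minutes. Its minimum should lie above the theoretical half, at roughly 60 to 80% of baseline. In released acetyltransferase-depleted cultures, any remaining late-quartile signal should fall on replication and fail to recover.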